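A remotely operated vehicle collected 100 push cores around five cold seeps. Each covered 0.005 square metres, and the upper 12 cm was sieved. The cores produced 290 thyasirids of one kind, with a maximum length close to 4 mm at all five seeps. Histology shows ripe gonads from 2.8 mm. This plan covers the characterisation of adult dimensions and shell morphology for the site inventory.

**Coverage.** The cores total 0.5 square metres. Zero large animals in area A implies a 95% upper density limit near 3/A, so six per square metre cannot be excluded, or more if they cluster. Sediment below 12 cm is unexamined. All five seeps share these gaps, and ripeness cannot close them because growth can continue after maturity.

**Decisive comparison.** We will seek bulk samples that dug well below 20 cm, including older sediment-rich trawls nearby, and tabulate lengths by gear, penetration, sieved depth and area. This takes priority over further push cores. Large thyasirids, however labelled, will be matched to ours by DNA or prodissoconch size and sculpture.

**Morphology.** We will plot shell proportions and sulcus depth against length. Any trend continuing at 4 mm means that shape cannot be treated as final.

**Reporting.** Observed maximum and ripe size will appear separately. A matching ceiling in bulk samples will support small adult size. Without those samples, full-grown size and form will be marked unconfirmed. Larger adults remain only a possibility, since field evidence is limited and supplies no correction factor.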